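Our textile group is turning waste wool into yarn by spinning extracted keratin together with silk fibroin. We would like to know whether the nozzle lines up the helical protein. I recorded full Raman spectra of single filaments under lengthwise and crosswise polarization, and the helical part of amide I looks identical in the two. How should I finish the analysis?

Look beyond amide I, because your blend could contain both α- and 3₁-helices. Once aligned, these can offset each other there and imitate disorder. Whether yours do needs testing.

Fit the paired spectra on one intensity scale with common peak positions, widths and shapes. At 1266, 1241 and 1416 cm⁻¹, divide the lengthwise-minus-crosswise height difference by the summed heights, and repeat across filaments. Values clearly away from zero at 1266 and 1416 cm⁻¹ indicate orientation, whereas 1241 cm⁻¹ alone could reflect sheets. Accept randomness only when every helical band is convincingly isotropic.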